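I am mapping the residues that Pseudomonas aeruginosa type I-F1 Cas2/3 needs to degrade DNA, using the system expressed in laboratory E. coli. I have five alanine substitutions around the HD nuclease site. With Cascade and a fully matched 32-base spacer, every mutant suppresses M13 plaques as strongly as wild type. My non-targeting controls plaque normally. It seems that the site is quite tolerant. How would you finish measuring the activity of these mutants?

First, plate M13 on a strain with Cascade and your targeting crRNA but no Cas2/3. Cascade binding can suppress this phage by itself. If that strain is equally protected, your plaques say nothing about the mutants, even about residual activity. Your non-targeting control cannot expose this, since it removes binding along with cutting.

Then switch to transformation. Give each mutant, wild type and the Cascade-only strain a multicopy plasmid containing the protospacer and PAM, with a non-target plasmid in parallel. Plate serial dilutions with inducer and antibiotics for all plasmids. In at least three independent experiments, calculate interference as non-target colonies per microgram divided by target colonies per microgram.

Cascade alone has a marked partial effect here too, so credit a mutant only with what it adds above that strain. Make sure the gap between Cascade alone and wild type clearly exceeds your scatter, and include a known nuclease-dead variant if available.

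Colony counts are indirect, so finish by testing purified proteins for ATP-dependent degradation of the target plasmid.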